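A hasty reader of the label "95% ethanol, room temperature, several years" would declare a spider useless for RNA sequencing. Such specimens can actually supply thousands of coding sequences. Dehydration probably slows degradation, and software can assemble genes from overlapping scraps, so an extraction is worth trying before another collecting trip.

The general error is to judge a signal by the condition of the whole specimen, when detection depends on a much smaller and hardier part.

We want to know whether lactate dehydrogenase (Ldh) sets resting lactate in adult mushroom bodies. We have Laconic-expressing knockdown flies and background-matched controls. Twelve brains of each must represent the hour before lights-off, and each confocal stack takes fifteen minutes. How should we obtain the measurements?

Six hours of imaging will not fit into one, so preservation is attractive. Rejecting it because lactate would leak away repeats the mistake made with the spider. Fixative corresponds to ethanol, and the retained sensor to the RNA fragments. What persists here is possibly a conformation, however, so the analogy cannot supply the recipe.

It is a particular finding that Laconic keeps relative resting differences through brief cold fixation. Dissect in PBS during the chosen hour, with short, equal delays, and fix every brain for 35 minutes in ice-cold 4% paraformaldehyde. Rinse, mount in one medium, and image the sensor's own fluorescence. Process brains bathed in 40 mM lactate or PBS alongside, since a null result means nothing unless lactate lowers their ratio.

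Calculate YFP/CFP by lobe, with one value per brain. Expect knockdown to leave the α lobes alone and raise the γ ratio, suggesting that γ neurons rely on Ldh for their resting lactate.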